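What else did your manipulation take away? Consider dendritic cells depleted of Sec22b to interrupt traffic from the endoplasmic reticulum. They can also lose most endosomes bearing IRAP, an enzyme used in antigen presentation, possibly because it goes astray. Poor presentation may then reflect two failures, though only one was planned.

Or consider yeast researchers who replace GFP's lysines so that chains stalled on ribosomes escape disposal and aggregate. The altered GFP accumulates poorly, perhaps from misfolding, and plain extracts show no aggregates. Neither explanation is proven, but both warn that an intervention can reach beyond its purpose.

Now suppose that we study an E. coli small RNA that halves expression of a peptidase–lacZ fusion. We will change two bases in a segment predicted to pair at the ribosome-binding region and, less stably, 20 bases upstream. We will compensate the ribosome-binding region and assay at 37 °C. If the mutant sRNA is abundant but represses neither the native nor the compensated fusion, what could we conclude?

That inference would rest on our knowing everything the edit removed. Where functions depend on a common part, several can disappear together, and the favourite gets the blame. Our segment stands where Sec22b stood, with the upstream duplex as the overlooked casualty. Having attributed the whole loss to one duplex, we would expect its repair to suffice. Then, as with the missing aggregates, we would mistake a negative result for absence.

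We should call it inconclusive. One sRNA segment can pair at two sites, and if both are required, correct compensation at one still fails. Search the leader and early coding region for all complements, weak ones included. Add fusions compensated upstream alone and at both sites, and test each with both sRNAs and empty vector. Wild-type repression may persist on a single-site mutant. If both sites are needed, only the combined fusion should respond well to mutant sRNA while escaping wild type. If that fails too, consider misfolding, a wrong prediction or indirect regulation.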